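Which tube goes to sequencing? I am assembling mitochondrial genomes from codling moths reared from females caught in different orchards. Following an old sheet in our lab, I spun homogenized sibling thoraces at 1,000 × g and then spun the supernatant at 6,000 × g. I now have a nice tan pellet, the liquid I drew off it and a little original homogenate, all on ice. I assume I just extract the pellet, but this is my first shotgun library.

**Accepted answer:** You want the liquid. Centrifuge it at 13,000 × g for 10 minutes at 4 °C and extract what comes down.

Textbooks have nuclei gone by 1,000 × g, but moth thorax leaves much of its nuclear DNA in suspension. Your tan pellet has probably caught that material, so sequencing it should offer no advantage over unfractionated moth.

Verify this before paying. Run mitochondrial and single-copy nuclear qPCR assays on both pellets and your leftover homogenate. For each, subtract the mitochondrial Ct from the nuclear Ct to get ΔCt. Then E = 2^(ΔCt of pellet − ΔCt of homogenate). Expect E near or below one for the tan pellet, and in the tens for the new one.

Evidence across species is thin. If separation is weak, repeat with second spins of 2,000, 4,000, 6,000 and 8,000 × g, selecting for final enrichment and usable yield. Too little force leaves nuclear DNA behind, while too much removes mitochondria as well.

Run a small sequencing pilot too, since even a good preparation may give only about a quarter mitochondrial reads.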